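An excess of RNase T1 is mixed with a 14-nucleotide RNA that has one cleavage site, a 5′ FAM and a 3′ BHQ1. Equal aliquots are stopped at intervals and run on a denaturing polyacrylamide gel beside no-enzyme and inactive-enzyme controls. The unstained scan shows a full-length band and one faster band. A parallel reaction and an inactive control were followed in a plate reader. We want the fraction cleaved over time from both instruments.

Begin with what makes a band bright. Let N be the moles loaded and x the fraction cleaved. If intact probe and product give signals a and b per mole in the gel, their background-subtracted intensities are

S = aN(1 − x) and P = bNx.

The controls identify S by its mobility. Defining f = b/a gives fS = bN(1 − x). Hence P + fS = bN, and

x = P/(P + fS).

Everything now depends on f being the ratio in the gel. FRET distances and solution readings predict a large value. Yet BHQ1 can lose most of its quenching during the run, so that a exceeds half of b and f falls below two. Chemical modification is the probable, unproven reason, and distance calculations ignore it.

The algebra shows the cost. At half cleavage, P = fS, so using a factor four times too large returns one fifth. Omitting the factor errs upward instead. Because evidence for any particular value is slender, f must be measured.

For first-order, single-turnover cleavage, both bands change with the same rate constant k. Fit them jointly:

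P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt)

Here S0 is the initial intact signal, C is its plateau and Pmax is the final product signal. If n moles are eventually cut, Pmax = bn and S0 − C = an. Dividing gives

f = Pmax/(S0 − C).

Since P + fS = bN, that sum must be constant at equal loading. It climbs if f is too low, and drops if f is too high or material is lost.

For the plate trace, subtract the inactive control to obtain D(t), which is proportional to cleavage. The reaction may be incomplete, so anchor it to the gel at a known time T:

x(t) = xgel(T) × D(t)/D(T).

In the same buffer, the two instruments should give comparable rates.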